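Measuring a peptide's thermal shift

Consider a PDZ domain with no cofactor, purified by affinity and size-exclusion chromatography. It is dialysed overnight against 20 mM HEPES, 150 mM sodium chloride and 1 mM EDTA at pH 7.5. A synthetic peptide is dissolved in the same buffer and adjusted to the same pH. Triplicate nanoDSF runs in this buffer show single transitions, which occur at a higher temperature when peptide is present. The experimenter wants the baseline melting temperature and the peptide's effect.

A baseline can be misleading when a protein picks up stray metal from reagents, equipment or a ligand stock. Ions such as zinc may bind surface residues of the folded state and raise its melting temperature. In a buffer with no chelator, this possibility calls for comparing untreated samples with ones whose protein, buffer and ligand have been treated with Chelex.

Here, however, the protein was dialysed and melted in 1 mM EDTA, and the peptide was prepared in the same solution. That is a large excess over trace contamination, so exchangeable metal is already sequestered. Resin treatment is unnecessary, and the ordinary analysis applies.

Locate each Tm at the extremum of the first derivative of the 350/330 nm fluorescence ratio. Check that protein concentration and ramp rate were matched, and average the replicates for each condition. The mean without peptide is the baseline, and the shift is Tm(with peptide) − Tm(alone). Report both with their uncertainty and the full buffer composition. A shift well beyond replicate scatter supports peptide binding.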